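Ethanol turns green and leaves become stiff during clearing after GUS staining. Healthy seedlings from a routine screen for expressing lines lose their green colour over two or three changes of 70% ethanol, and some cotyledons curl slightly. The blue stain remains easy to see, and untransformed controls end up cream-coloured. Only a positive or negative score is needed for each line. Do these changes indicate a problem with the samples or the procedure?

No, these changes are all normal. The ethanol turns green because it is extracting chlorophyll, and it also dehydrates the tissue, which causes the stiffness and slight curling. The blue product is insoluble and stays in place. With clear staining and cream-coloured controls, you can go ahead and score the lines.

A few things make scoring easier:

- Stop changing the ethanol once it stays nearly colourless. If a seedling is still green, leave it in fresh 70% ethanol overnight, since chlorophyll can hide faint blue.
- Score against a white background beside an untransformed control, and check apparent negatives under a dissecting microscope for small patches of stain.
- Look at about ten seedlings before calling a line negative if it is still segregating and has not been grown on selection.
- Move seedlings with a wide-bore pipette or a soft brush, because they are now brittle. If you want flat cotyledons for a photograph, soak them in water for 10 to 15 minutes and mount them in 50% glycerol.

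Stained seedlings will keep for months in 70% ethanol in sealed tubes at 4 °C.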